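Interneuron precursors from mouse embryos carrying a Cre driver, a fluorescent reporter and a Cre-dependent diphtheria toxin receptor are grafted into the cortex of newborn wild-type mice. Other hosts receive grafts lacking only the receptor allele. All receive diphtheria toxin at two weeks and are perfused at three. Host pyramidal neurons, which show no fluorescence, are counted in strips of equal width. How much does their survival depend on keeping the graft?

Start from survivors = starting cells − direct kills − other deaths.

Direct killing requires the receptor. When the counted tissue carries both driver and receptor alleles, darkness at the endpoint cannot set that term to zero, because cells labeled at dosing may since have faded. These hosts are wild type, so their neurons have no receptor allele to activate, and the term is zero.

With comparable starting numbers, the groups therefore differ only in other deaths. Calculate 100 × ablated-host count / control-host count as usual, and read any reliable shortfall as secondary to killing the graft.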